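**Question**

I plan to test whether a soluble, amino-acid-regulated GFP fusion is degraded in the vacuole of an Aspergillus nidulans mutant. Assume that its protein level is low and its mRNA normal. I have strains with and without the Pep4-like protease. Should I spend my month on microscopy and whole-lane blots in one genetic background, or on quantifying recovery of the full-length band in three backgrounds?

**Best answer**

Normal mRNA disposes of the obvious objection, reduced transcription. Notice, though, that your second option repeats a single kind of knockout without asking what else it changes. Disabling one activity often takes dependent activities with it, making the first seem responsible for the lot. In the scaffold protein TKS5, a supposed lipid-binding double mutant also loses a protein partner, which makes a modest lipid contribution to localization look absolute.

Your protease may both digest cargo and help sustain the amino acid signals governing your protein. Recovery in all three backgrounds could therefore convince you of a direct route that doesn't exist.

Take the first option. In budding yeast, PEP4 deletion can return a protein to almost normal levels without evidence of vacuolar delivery, possibly through altered signaling. For Aspergillus that is grounds for checking, no more. See whether the rescued fusion lies inside CMAC-stained vacuoles, and whether protease-competent hyphae show luminal GFP and a free band near 27 kDa that weakens in the knockout. Add phosphatase-treated lanes to test any mobility shift. If you recover cytoplasmic, less phosphorylated protein, suspect an upstream effect and report the site as unresolved.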